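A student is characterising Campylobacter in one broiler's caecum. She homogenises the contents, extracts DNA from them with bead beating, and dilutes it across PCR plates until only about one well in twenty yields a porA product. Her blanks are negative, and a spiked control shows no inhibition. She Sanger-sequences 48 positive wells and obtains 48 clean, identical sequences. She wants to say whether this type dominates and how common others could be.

**Question 1. When would 48 matching sequences fail to show dominance?**

They would fail if they came from picked colonies. Types that grow on the same plate need not be equally likely to be picked, so even a minority type can supply every isolate. Composition would then have to be assessed by deep amplicon sequencing of the sample and a sweep of the whole plate.

**Question 2. Does that concern apply to her data?**

It does not, because her DNA came straight from the gut contents. At her dilution, nearly every positive well began with one randomly distributed template molecule. Nothing had to grow or form a discrete colony, so she can treat the wells as independent draws.

**Question 3. What should she calculate and conclude?**

The usual one-sided 95% limit is 1 − 0.05^(1/48), or about 6%. Her type dominates, and others together make up at most about 6% of the amplifiable porA templates. As with any such PCR, this covers only templates her primers recognise, and one porA type may include several strains.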